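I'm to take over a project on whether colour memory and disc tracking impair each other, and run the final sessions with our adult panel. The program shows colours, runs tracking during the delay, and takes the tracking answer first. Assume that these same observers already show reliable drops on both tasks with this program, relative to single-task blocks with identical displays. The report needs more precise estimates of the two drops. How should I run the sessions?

I know that this kind of sequence can disappoint. With tracking placed in the retention interval and answered first, memory worsens while tracking often appears untouched. In that event I couldn't infer independence, and I would want the tasks to start together and be probed together, with one random question.

Here, though, tracking already suffers reliably, in the people I will test and with the program I will use. The procedure is detecting both costs, so I have no reason to replace it or add a comparison.

I'll retain each observer's calibrated speed and colour count, along with the answer order and the single-task blocks. I'll collect about 250 responses per task and load from each person. Then I'll fit logistic regressions with task, load and their interaction, individually and for the panel. Each cost will be logit(single accuracy) minus logit(dual accuracy), using logit(p) = ln[p/(1−p)].

I'll book the sessions with the existing program and report both costs, with confidence intervals, as the size of the mutual interference in this procedure.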